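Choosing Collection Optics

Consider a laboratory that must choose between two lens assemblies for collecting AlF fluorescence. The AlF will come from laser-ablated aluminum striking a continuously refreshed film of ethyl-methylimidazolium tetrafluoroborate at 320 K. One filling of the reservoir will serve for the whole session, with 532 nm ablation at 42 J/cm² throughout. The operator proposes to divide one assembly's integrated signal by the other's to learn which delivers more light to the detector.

An AlF signal ratio needs special care when it compares different liquids or stands in for surface composition. Tetrafluoroborate, for example, yields about as much AlF as bistriflimide despite having far less exposed fluorine in simulations, whereas triflate yields less by a factor of ten or more. Work across anions must therefore be planned from measured responses, and an exposure inferred from yield requires independent support.

In this example, both measurements use the same liquid at the same temperature and fluence. Each signal is the amount of AlF in the probe region multiplied by a detection efficiency. Whatever the anion contributes to the first factor, it contributes equally to both signals and cancels on division. A second reference liquid would add nothing.

The ordinary procedure is correct. Hold the probe energy and detector gain constant, stay within the detector's linear range, and exchange the assemblies several times to average out source drift. Subtract each background and integrate over the same delays. Take the ratio as the relative collection efficiency, and install the assembly that gives the larger signal.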